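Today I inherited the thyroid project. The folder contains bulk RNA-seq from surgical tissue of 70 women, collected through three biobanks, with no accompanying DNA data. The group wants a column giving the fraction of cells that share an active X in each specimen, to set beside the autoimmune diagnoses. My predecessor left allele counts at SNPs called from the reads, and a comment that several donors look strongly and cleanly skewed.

I cannot take a clean X as proof. A specimen containing two people's RNA, for instance, could be lopsided on every chromosome, and removing reference bias would not fix that. I need to see each specimen's autosomes.

I will use chromosomes 7 and 8, the nearest in size to the human X, and process all three alike from variant calling onward. That means mapping-bias correction, ten reads per allele, the deepest SNP in each gene, and mean reference fractions within 0.40–0.60. The X also loses its pseudoautosomal and escape regions. Wherever I have ten SNPs or more, I will fold to x = max(r, 1 − r), where r is the reference fraction, and fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, keeping μ within 0.5–1.

If either autosome hits 0.60, I drop the specimen. That threshold is empirical, so I must check that our usual baseline lies below it. Only passing specimens get their X estimate entered as an approximate cell fraction. I will also warn the group that detecting near-total skew needs DNA.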